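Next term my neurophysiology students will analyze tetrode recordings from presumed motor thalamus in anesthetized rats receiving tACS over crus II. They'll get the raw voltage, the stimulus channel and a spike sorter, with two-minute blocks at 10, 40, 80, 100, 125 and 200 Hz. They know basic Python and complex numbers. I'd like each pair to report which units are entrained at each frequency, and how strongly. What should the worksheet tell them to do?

Have them score every unit twice, once on its spike phases and once on those phases doubled. In this preparation, cells often fire at two phases about half a cycle apart, especially at 80–125 Hz, where entrainment is near its strongest. The ordinary phase-locking value averages one arrow per spike, and opposite arrows cancel. Students using it alone could dismiss some of their best-locked cells.

1. Begin on paper. Put equal numbers of spikes at 0° and 180°, and find that the mean arrow has length zero. Repeat with a 2:1 split to get one third. Then double the angles, which gives a length of one in both cases.

2. Remove the stimulus artifact from the recordings. Subtracting a moving 40-cycle average is a workable method, whereas a notch filter at the stimulation frequency leaves harmonics behind. Then detect and sort the spikes.

3. Convert each spike time to a stimulus phase θ in radians. Plot a phase histogram for every unit at every frequency, and note its spike count N.

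4. Calculate PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Both are needed, since single peaks dominate at low frequencies and above about 150 Hz, and PLV1 suits those.

5. Call a unit responsive if the larger score exceeds 4.2/√N. This is a practical, conservative cutoff, twice the 99th-percentile chance level. With 900 spikes, it is 0.14.

6. Label a responsive unit bimodal only if PLV2 exceeds PLV1. A single sharp peak raises both scores, so a high PLV2 is insufficient by itself.

7. For bimodal units, compare spike waveforms and residual artifact across phases, because artifact or lost spikes can imitate two peaks. If either appears, fix the artifact removal and rescore.

Ask each pair to submit the histograms, N and both scores. They should give PLV2 as the strength for clean bimodal responses, PLV1 for the other responders, and "no entrainment detected at this spike count" for the rest.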